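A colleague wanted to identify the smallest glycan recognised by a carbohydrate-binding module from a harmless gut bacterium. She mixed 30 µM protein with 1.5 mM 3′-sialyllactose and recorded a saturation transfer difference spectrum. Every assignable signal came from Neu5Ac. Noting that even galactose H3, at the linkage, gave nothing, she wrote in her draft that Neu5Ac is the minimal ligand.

Her conclusion needs two more samples. Galactose can make essential contacts through O4 and C6 while H3 stays silent, because hydroxyl hydrogen bonds go unseen in D2O and the nearby protons overlap. She should run 2-O-methyl-α-Neu5Ac and 6′-sialyllactose beside the parent under identical conditions. Binding by all three would justify her sentence. Binding by the parent alone would mean that galactose and its linkage are probably required at this concentration. Until then, the draft should say only that Neu5Ac contacts the protein.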